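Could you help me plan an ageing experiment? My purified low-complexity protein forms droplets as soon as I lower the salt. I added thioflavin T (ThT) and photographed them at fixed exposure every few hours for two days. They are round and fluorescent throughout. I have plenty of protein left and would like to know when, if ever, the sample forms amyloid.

Such images arise because even fresh droplets light up ThT, probably through their viscosity. They can look unchanged while amyloid forms, so waiting for brightening may miss conversion entirely.

Instead, record whole-sample ThT fluorescence in a sealed plate from mixing until it plateaus, and subtract a dye blank. If the signal clearly rises, report when it gets halfway from its fresh value to the plateau. Compare fresh and aged samples by electron microscopy. A sustained rise with new, unbranched fibrils establishes conversion, however the droplets look.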